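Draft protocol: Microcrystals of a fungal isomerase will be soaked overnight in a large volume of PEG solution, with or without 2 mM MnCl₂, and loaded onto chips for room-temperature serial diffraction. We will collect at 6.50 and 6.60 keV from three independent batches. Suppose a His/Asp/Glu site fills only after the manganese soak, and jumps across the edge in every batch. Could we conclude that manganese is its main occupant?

Comments: All three replicates ask whether the supplied ingredient is present, whereas the conclusion says that it outnumbers everything else. A contaminant common to the batches would be just as reproducible, and would escape notice each time.

Here the soak or the protein could carry zinc. In co-crystals it can dominate this kind of site, probably owing to its greater affinity. For soaked microcrystals that remains a suspicion, but a site with equal amounts of the two metals would still roughly triple its signal across your edge. The error would favour manganese.

You could conclude only that some manganese binds. A site that requires the soak may still be mainly zinc, so ranking the occupants takes further measurements.

1. Obtain fluorescence spectra at about 12 keV from both treatments to list candidate metals.
2. From a single batch, collect low-dose data at 9.60 and 9.70 keV as well as the manganese pair, and straddle every other candidate's edge.
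3. Normalize site peaks to ordered sulfurs, with phases and resolution held constant. Judge zinc by its jump, since manganese scatters at both higher energies.
4. Fit rough occupancies, and report every metal that jumps.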